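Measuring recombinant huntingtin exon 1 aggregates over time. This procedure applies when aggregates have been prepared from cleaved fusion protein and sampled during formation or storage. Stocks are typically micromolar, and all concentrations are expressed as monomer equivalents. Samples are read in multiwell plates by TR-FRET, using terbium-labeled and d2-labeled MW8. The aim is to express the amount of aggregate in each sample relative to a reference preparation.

1. Plan on about 500 nM in the final well. This choice matters most, because the assay responds only from roughly 40 nM to a few micromolar. Diluting to low nanomolar levels as a precaution against antigen excess will probably give blank readings.
2. Multiply that concentration by the smallest fraction you need to measure. The result should be several times the detection limit. A quarter of 500 nM is 125 nM and is adequate, whereas a twentieth is 25 nM and is not.
3. Multiply 1 ng MW8-terbium and 10 ng MW8-d2 by the well volume divided by 6 µl, so that antibody concentrations stay constant. A 20 µl well takes about 3.3 ng and 33 ng.
4. Resuspend the stock, since aggregates settle, and dilute it modestly in buffer with albumin and Tween-20. For a 10 µM stock, dilute tenfold and mix 10 µl with 10 µl antibodies. Leave for one hour at room temperature and read at 665 and 615 nm.
5. Before committing samples, titrate the reference twofold from a few micromolar to about 20 nM. The quoted window has little independent confirmation and may move with labeling, reader and aggregate structure. Estimate your limit as the concentration whose signal equals the blank mean plus three standard deviations.
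6. Select a point high in the proportional region to leave room for losses. A signal near blank calls for more sample. A signal that rises on dilution suggests a hook, whose onset you must find yourself.
7. Include uncleaved fusion protein and cleaved Q16 to check specificity. MW8/MW8 prefers aggregates, while 4C9/4C9 also responds to these controls.
8. Switch to washed electrochemiluminescence if samples cannot stay well above the limit, because the same pair is about a thousandfold more sensitive there. Dilute accordingly, as unaggregated controls start to appear at about 1–20 nM.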